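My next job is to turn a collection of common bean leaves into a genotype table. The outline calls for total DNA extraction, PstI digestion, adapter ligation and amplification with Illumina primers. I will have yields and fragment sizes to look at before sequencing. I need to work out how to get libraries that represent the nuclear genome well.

A quick verdict of "good yield, some dimer" could be wrong on both counts. In this kind of library, a dominant product near 90 bp can come from mitochondrial DNA. It would inflate my yield, and I could keep remaking adapters without touching its source.

I think partial primer annealing is the likeliest explanation, though I can't exclude a short mitochondrial piece with ligated adapters. Reducing the template makes sense either way.

That means dispersing ground tissue in 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol, spinning 10 minutes at 200 g, and extracting what pellets. I'd pair that with 24 two-step cycles, 20 seconds each at 95°C and 72°C, using primers long enough for it. After another look, I'd cut 200 to 500 bp from a 2.5% gel.

I'll start with a few unselected libraries and controls. An equal band without template means primer or contamination work. A clean blank with matching adapter-only and lambda libraries means adapter titration and cleanup. If the band needs bean DNA, the whole collection gets all three changes.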